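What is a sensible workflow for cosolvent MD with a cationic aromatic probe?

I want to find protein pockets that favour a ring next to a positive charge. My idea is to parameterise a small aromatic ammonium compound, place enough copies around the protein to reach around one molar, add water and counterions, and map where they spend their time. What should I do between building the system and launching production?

Test whether the probe mixes, because its charge is no guarantee. Protonated isoindoline stays unevenly distributed at about 1 M in GAFF2/TIP3P when it begins as a layer around the protein, probably through π-stacking. For another probe, treat this as a risk to check.

Run about 20 ns of randomly placed probes, counterions and water at your intended concentration. Look at ring-centre radial distribution functions, cluster sizes and inter-ring angles. Persistent parallel rings point towards stacking, while jumbled clusters suggest other contacts.

If the probe stays mixed, keep its parameters and scatter it throughout the protein box too.

If clusters of either sort last, the first thing to try is a repulsive dummy atom at the ring centre, with Lennard-Jones Rmin = 12 Å (Rmin/2 = 6 Å in Amber) and ε = 0.0001 kcal/mol. Make it uncharged and let it interact only with other dummies. Rerun with that single change to see whether it works for your compound.

Launch production once the bulk also stays even with the protein present.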